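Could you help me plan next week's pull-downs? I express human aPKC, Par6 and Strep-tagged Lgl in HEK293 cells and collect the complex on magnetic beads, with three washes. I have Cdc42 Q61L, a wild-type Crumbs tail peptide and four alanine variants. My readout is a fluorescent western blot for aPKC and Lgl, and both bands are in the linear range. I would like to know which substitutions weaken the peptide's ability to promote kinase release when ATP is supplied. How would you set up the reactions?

The most important addition is an ADP incubation before the reaction. Your washed complexes will probably act as if they carry no nucleotide, so ATP by itself will remove around four fifths of the kinase within minutes. That bypasses the step your peptides appear to influence, the departure of ADP from the stalled kinase, and would make all five look similar.

1. Suspend the washed beads in 20 mM Tris pH 7.4, 150 mM NaCl, 10 mM MgCl2 and 10 µM ADP, and bring them to 16 °C. I would try 10–15 minutes and keep the ADP present, but verify both choices.
2. Pilot ATP alone on beads with and without ADP. Loading should largely block release, and Cdc42 with wild-type peptide should restore it. If an early burst survives, extend the incubation or increase the ADP.
3. For each reaction, remove a zero sample. Add 1.4 µM Cdc42 Q61L, 100 µM GTPγS and 100 µM peptide, with 100 µM ATP directly afterward. Do not let the regulators sit with warm beads, because they displace kinase even without ATP.
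4. Hold at 16 °C and withdraw aliquots at 2.5, 5, 10 and 15 minutes. Magnetize each immediately, wash once in Tris-buffered saline with 0.1% Tween-20, and add loading buffer.
5. Divide aPKC by Lgl and scale to the zero sample. Fit F(t) = P + (1 − P)exp(−kt), where P is the fraction never released. Compare k(1 − P) with the ATP-only rate, using early slopes for slow curves.
6. Include regulators without ATP, each regulator separately with ATP, and AMP-PNP, which should fail to replace ATP because phosphorylation is required.

If every variant matches wild type, reduce the peptide, since 100 µM may saturate. Ranking variants with this assay is untested, and nucleotide occupancy is only inferred, so repeat the pilot for each preparation.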